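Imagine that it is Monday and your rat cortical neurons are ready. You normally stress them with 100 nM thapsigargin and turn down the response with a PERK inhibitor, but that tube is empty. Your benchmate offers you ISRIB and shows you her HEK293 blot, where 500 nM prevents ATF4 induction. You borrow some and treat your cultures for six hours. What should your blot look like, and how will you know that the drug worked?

Most of you would draw a faint ATF4 band. Be ready for a nearly full one. In these neurons, ISRIB can get some protein synthesis going again while leaving ATF4 largely in place, even though the non-neuronal cells beside them respond like her HEK293 cells. Your PERK inhibitor would have suppressed it, so swapping tubes changed the experiment.

To know whether ISRIB worked, watch the neurons make protein. Treat for five hours, then give 50 micromolar homopropargylglycine for half an hour without methionine, and click on a dye. Run a cycloheximide control. Stain for MAP2 to identify neurons, and measure their nuclear ATF4 too. For each signal, take stress alone minus stress with drug, and divide by stress alone minus vehicle. If translation comes partway back while ATF4 barely moves, your drug is active.

We don't know why this happens, the evidence is modest, and labs get differing answers. So check it yourself, with HEK293 cells alongside and the PERK inhibitor back in the comparison.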